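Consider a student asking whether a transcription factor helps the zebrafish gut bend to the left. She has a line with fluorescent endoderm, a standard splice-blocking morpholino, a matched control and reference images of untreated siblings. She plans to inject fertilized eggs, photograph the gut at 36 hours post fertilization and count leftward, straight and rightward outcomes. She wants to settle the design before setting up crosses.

Morpholino injected into an egg works for the first few days and then fades. This matters at 6–8 days, when larvae can instead be bathed in 20 µM plain oligo, from 24 hours before a challenge until its end, for partial knockdown in pinocytic mid-intestinal cells. Here, scoring occurs at 36 hours. The injected dose should still be active, and the embryo has no open, working gut to take up a bath. She should inject at the one-cell stage as planned, verify altered splicing by RT-PCR and compare looping with controls.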